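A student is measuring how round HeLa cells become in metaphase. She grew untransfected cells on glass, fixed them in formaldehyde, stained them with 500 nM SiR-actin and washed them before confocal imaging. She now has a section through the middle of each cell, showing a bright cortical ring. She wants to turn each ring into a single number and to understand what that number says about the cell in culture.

Establish first when the dye reached the cells, because this decides whether it could have changed their shape. A recorded outline reflects the cell's own shape, any response to preparation, and imaging error.

In living HeLa cells, the response to staining can be substantial. SiR-actin stabilises filaments and can cause blebs and aggregates, with blebs appearing sooner if verapamil is added. One would then use the weaker-binding SiR-XActin at 0.5–1 µM, without verapamil or washing. These cells were fixed first, so they could not respond to the dye. SiR-actin is suitable, and its tight binding keeps the rings bright after washing.

The usual derivation therefore applies. A circle of radius r has area A = πr² and perimeter P = 2πr, so A/P² = 1/(4π) at any size. Multiplying by 4π gives circularity, C = 4πA/P². Since a circle encloses the most area for a given perimeter, C is 1 for a circle and smaller for every other shape.

She should trace each ring with the same settings, measure A and P, and report C as the roundness at fixation.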